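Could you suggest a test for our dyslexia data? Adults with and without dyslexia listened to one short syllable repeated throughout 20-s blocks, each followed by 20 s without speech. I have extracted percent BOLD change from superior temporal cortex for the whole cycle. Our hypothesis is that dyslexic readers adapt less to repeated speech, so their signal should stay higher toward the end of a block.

Include the dip after the speech stops. Every syllable's undershoot subtracts from later responses, so a group with shallower undershoots stays higher even when onset responses and adaptation are identical. Normalizing to the peak won't help.

Counting from block onset, average 4–6 s (transient), 12–20 s (sustained) and 26–30 s (offset). Compare all three, retest the sustained difference among readers matched on offset, and fit sustained ~ group + transient + offset. Your hypothesis gains support if the difference holds with comparable transients and offsets, as judged from confidence intervals.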